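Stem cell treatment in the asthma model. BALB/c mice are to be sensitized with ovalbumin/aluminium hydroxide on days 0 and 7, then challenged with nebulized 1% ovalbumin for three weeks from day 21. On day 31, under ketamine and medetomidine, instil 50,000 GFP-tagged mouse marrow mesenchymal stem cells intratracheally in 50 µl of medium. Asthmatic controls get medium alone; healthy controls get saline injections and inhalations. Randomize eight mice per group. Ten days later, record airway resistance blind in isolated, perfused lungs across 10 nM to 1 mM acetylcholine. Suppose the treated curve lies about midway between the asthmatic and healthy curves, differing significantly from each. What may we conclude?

Isolated lungs report the responsiveness of the airways themselves, free of reflexes and circulating influences. Treated and control asthmatic mice share the sensitization, challenges, anaesthesia and 50 µl instillation, so with random allocation and blind recording, the difference between them is attributable to the cells.

Could putting cells into the airways shift the acetylcholine curve regardless of asthma? Fifty thousand cells occupy roughly 0.1 µl, spread through a lung holding several hundred microlitres, and ten days is ample for the fluid and most of the cells to clear. Any remaining plugging or irritation would tend to raise resistance, working against the improvement seen. To mimic a benefit, this small dose would have to directly weaken normal airway contraction ten days later, enough to close half the gap. That is implausible, whereas damping allergic inflammation during continuing challenge is a ready explanation. The absence of a healthy group given cells therefore doesn't undermine the comparison.

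The significant difference from asthmatic controls shows an improvement, and the significant difference from healthy controls shows that it is incomplete. We may conclude that a single intratracheal dose of 50,000 marrow mesenchymal stem cells, given during ongoing ovalbumin challenge, partially reduces airway hyperresponsiveness, removing roughly half of the excess response to acetylcholine at ten days.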